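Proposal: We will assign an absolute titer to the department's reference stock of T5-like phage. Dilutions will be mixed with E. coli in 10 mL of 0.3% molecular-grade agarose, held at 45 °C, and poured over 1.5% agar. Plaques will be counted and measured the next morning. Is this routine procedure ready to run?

Review: Heat injury to the host is the obvious concern, but brief exposure to 45 °C is well tolerated. I am more interested in the choice of a purified material for a medium through which the signal must spread. Equal percentages of two gelling agents needn't offer equal resistance, and a stronger network can suppress whatever is being measured.

Here agarose probably restricts the phage more than agar would. Plaques can be half as wide and about a third fewer, so everyone using the reference would inherit a low value.

Please change the overlay to 0.3% ordinary bacteriological agar. Before assigning a titer, run the same dilutions in 0.2%, 0.3% and 0.5% agar, with duplicate plates on three separate occasions. Keep 0.3% if going softer adds no plaques. Don't retreat to the customary 0.5–0.75% for easier handling, as that can underestimate titer severalfold. Print the final overlay recipe beside the assigned value.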